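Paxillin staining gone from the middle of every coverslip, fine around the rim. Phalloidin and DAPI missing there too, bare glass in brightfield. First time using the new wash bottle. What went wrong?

The jet from the new wash bottle almost certainly blasted the cells off. Bare glass with no DAPI or phalloidin means the cells themselves are gone, and a cleared centre with an intact rim is what a direct stream leaves. Your antibody and staining are fine.

Next time, use a transfer pipette or P1000 to run PBS slowly down the wall of the well, about 0.5 to 1 mL for a 24-well plate. Aspirate from the edge with low suction, and refill promptly so nothing dries. If you handle coverslips with forceps, dip them through three beakers of PBS instead. Be gentlest before fixation: use one rinse in warm PBS with calcium and magnesium, or skip it and go straight into warm 4% PFA for 10 to 15 minutes.

To confirm, wash one spare coverslip with the bottle and one by pipette, checking both in brightfield before you start and after each step. If the centre is already empty before washing, look at your seeding or medium changes. If cells lift even with gentle washes, coat the glass with 10 µg/mL fibronectin for an hour at 37°C and let them spread overnight.

The surviving rims will do for checking the paxillin stain, but I'd repeat before quantifying adhesions, because the wash may have selected for the most firmly attached cells.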